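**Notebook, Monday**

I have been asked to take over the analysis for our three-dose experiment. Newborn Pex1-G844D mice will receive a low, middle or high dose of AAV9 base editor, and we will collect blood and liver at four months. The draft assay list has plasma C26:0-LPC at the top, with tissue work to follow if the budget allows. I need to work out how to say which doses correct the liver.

My first instinct is to plot C26:0-LPC against dose and look for the drop. That would give me a flat line. In this model it sits at the untreated level through about four months, across a tenfold span of doses that all end up correcting around half of liver alleles. Meanwhile total liver C26:0, fat staining and gene expression get close to normal. I could end up calling three effective doses failures.

Would measuring it in liver help? No, it stays up there as well. Total C26:0 can still fall because it covers every free and esterified form, of which the LPC is only one. What keeps that form high has not been worked out.

So my main job is to get the tissue work funded. Here is what I need.

1. I need vehicle-treated mutants and wild types, the same age and on the same chow, to mark the two ends of each scale.
2. I will split each liver for DNA, frozen sections and lipid extraction.
3. I will measure the corrected allele fraction and have fat staining scored blind.
4. I will quantify phytanic acid and total liver C26:0. I cannot economize by using plasma total C26:0, because it comes down only slightly.
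5. I will run C26:0-LPC on those same mice and show it in its own panel, without describing the elevation as harmless or permanent.
6. For each dose, I will ask whether editing, histology and the responsive lipids agree. My claim will concern liver recovery, since no one has compared these as predictors of lifelong health.

If a group improves on nothing, I will check its injections, editing and timing. Any dose that passes step 6 goes down as correcting the liver, and I will not propose a fourth, higher dose to chase C26:0-LPC.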